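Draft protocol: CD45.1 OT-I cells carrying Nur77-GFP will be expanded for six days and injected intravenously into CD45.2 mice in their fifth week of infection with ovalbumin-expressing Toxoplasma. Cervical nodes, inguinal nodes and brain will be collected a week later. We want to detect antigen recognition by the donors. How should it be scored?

Comments: A built-in indicator invites use simply because it is there. Unless it separates matched positives and negatives under the actual conditions, however, it may hide a response. Here that indicator is GFP, which in expanded cells at day seven can be equal with and without antigen, for no established reason. Scoring it risks a false negative, whereas division can differ about fivefold. Let division decide.

1. Add time-matched mice infected with the parental strain. Inguinal nodes are no substitute, as they can match draining nodes despite scant parasite DNA outside the brain.
2. Stain donors with CellTrace Violet after expansion, just before injection.
3. Gate on CD45.1, and set the fully diluted boundary using host CD8 cells.
4. For each node type, subtract the parental group's mean percentage of fully diluted donors from the ovalbumin group's. Require a positive difference across independent experiments.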